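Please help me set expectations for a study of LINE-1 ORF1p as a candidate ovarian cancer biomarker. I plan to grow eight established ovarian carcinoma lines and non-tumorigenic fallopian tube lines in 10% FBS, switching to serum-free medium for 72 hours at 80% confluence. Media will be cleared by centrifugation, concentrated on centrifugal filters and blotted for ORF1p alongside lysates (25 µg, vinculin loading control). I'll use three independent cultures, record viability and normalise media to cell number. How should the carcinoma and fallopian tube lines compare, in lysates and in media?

Let's start with why the cells should differ. LINE-1 is normally repressed in somatic cells, largely by DNA methylation. Ovarian carcinomas, especially high-grade serous ones, commonly lose that methylation along with p53 function, and ORF1p accumulates. Non-tumorigenic tubal cells should retain most of their repression. Immortalisation may loosen it in an individual line, but is unlikely to erase the group difference.

Could we be looking at something acquired over years in culture? Methylation does drift, so the ranking of individual lines may not represent their original tumours. To overturn our reading, though, culture would have to create the expression largely from nothing. ORF1p is well established in resected ovarian carcinomas, so that is unlikely, and our cultured tubal lines provide a partial check. Culture could alter how much is released, which limits extrapolation to blood but leaves this comparison useful.

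We should also ask whether 72 hours without serum simply spills protein from dying cells. Some leakage is likely, but the viability records will show whether the strongest media signals belong to the sickest cultures. It would matter greatly if we were claiming active secretion. Here it is unlikely to create the contrast, since tubal cells with little ORF1p have little to spill. The protein itself, roughly 40 kDa and assembled into trimers and larger particles, should be retained by a usual 10 kDa filter.

So we should expect a clear band near 40 kDa in most carcinoma lysates, varying widely and perhaps weak in one or two, with little or none in the tubal lines. Media should broadly follow, with ORF1p detectable from the stronger carcinoma expressers and faint or absent from tubal cultures after normalising to cell number. The plan is sound, and that result would justify testing ORF1p in patient fluids.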